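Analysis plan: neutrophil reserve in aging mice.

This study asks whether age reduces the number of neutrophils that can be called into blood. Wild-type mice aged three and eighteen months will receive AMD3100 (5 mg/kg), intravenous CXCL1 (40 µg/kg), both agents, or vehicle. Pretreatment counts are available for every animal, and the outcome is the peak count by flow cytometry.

Combined treatment will mean AMD3100 followed 20 minutes later by CXCL1. This sequence has been tolerated, whereas coinjection can be rapidly fatal even to normal mice. Because evidence is limited and laboratories' findings differ, a few animals of each age will first undergo staggered dosing under continuous observation, with predefined humane endpoints.

We will report absolute peaks and each peak divided by its own baseline. For young mice, planning will assume an approximately additive 10- to 14-fold increase. Sample sizes will allow for an advantage over single agents of twofold or less.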